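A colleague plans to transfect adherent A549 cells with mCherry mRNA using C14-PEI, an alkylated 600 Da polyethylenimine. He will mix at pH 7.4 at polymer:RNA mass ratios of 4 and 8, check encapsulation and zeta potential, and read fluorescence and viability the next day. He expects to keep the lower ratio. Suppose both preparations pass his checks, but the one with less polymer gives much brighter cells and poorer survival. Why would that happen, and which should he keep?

That is how this carrier behaves in adherent lung cancer lines. At ratio 4 and pH 7.4, it forms micron-sized aggregates, lowers viability and gives much stronger reporter expression than at ratio 8. The aggregates hold nearly all the RNA and have a zeta potential of about +40 mV, much like dispersed particles, so neither of his checks distinguishes them.

Aggregation is the likely cause of both the brightness and the toxicity, since extra polymer and acidic mixing each bring size, toxicity and expression down together. How it would act is unresolved. Large particles may settle onto the cells and increase the delivered dose, or they may damage membranes and release RNA more readily after uptake. He therefore should not assume that diluting the aggregates makes them equivalent to small particles.

His plan needs the following changes.

1. He should make ratio 8 by mixing 500 ng mRNA with 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4, and leaving it for 1 hour at room temperature. The ratio 4 comparison takes 2 µg polymer.

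2. He should measure diameter after complexation and again in culture medium. This is the essential missing measurement.

3. He should dose equal RNA and include medium-only, untreated and polymer-only controls.

4. He should read viability, brightness and the fraction of positive cells separately. Together with size, these identify the problem preparation, though they do not establish a mechanism.

Ratio 8 gives particles of about 300 nm and viability above 80%. He should expect brightness to fall roughly eightfold or more while nearly all cells still express. If he were obliged to keep ratio 4, mixing at pH 5.4 would also restore small size and viability, but expression would be weaker still. As he is free to choose, he should keep ratio 8.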